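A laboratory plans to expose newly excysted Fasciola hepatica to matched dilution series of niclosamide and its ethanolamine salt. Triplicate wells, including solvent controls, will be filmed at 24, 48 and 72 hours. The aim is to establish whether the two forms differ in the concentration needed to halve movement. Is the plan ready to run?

The design resembles those in which a visible sign is accepted for a more demanding outcome, inflating success. In ageing mutant flies, for example, well-preserved nerve branches can conceal failing synapses. With flukes, the corresponding error is to count the motionless as dead, when they can survive for days at about a thousand times the motility IC50.

That error requires an inference from what is seen to something beyond it. This laboratory makes none, because reduced movement is the very outcome it wants. A paralysed fluke and a dead one both rightly contribute zero.

The plan can therefore proceed. Express movement relative to solvent controls at the same time point, fit a curve for each form, and compare the estimates with their confidence intervals. Report them as IC50 values for motility inhibition.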